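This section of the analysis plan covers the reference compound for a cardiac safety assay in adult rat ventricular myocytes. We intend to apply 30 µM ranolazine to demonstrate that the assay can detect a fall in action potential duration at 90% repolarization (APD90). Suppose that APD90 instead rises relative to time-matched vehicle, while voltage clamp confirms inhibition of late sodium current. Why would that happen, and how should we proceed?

Late current block does not fix the direction of an APD90 change. In adult mouse myocytes at 1 Hz, 30 µM ranolazine prolongs APD90 although IKr, its familiar potassium off-target, is negligible, whereas eleclazine shortens it even in wild-type cells. Actions on other currents might outweigh the shortening, but that idea is untested. Because these drug effects are established in mice, we will evaluate 10 µM eleclazine against vehicle in normal rat cells. If it shortens APD90, we will adopt it, and require agreement from an unrelated selective blocker before attributing the shortening to late current.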